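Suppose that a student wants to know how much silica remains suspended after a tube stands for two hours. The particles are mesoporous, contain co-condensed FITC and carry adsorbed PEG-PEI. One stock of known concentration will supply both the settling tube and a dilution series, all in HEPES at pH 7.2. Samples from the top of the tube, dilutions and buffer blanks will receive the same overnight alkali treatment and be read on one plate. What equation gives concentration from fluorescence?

Within the linear range, fluorescence is background plus concentration times brightness per unit concentration: F = B + kc. Standards supply a slope s, so the estimate (F − B)/s equals c × k/s.

That estimate fails when k and s differ, as when bare standards are used for PEG-PEI-coated FITC silica, which is some 5 to 20 times fainter in pH 7.2 HEPES. Here, samples and standards share one coated stock, medium and treatment. Thus k = s, and brightness cancels. The student should use the ordinary calibration, c = (F − B)/s.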